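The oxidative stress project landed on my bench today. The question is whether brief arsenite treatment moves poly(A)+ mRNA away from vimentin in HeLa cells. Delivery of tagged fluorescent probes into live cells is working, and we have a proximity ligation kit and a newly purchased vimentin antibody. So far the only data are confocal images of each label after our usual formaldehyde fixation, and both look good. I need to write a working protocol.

The decision that matters most is fixation. I am tempted to keep our crosslinking step to protect the RNA, but it can undercount contacts with vimentin, leaving me little baseline signal from which to detect a fall. Good pictures are no reassurance, because staining can be the same under fixatives that give different ligation counts. Cytoskeletal buffer would not solve this either. With the probes already hybridized, I can fix for the protein, and that points to methanol.

1. I will deliver the probes and give the cells 15 minutes in growth medium.
2. One set of coverslips will get undiluted methanol for 10 minutes, acetone for 2 minutes and three PBS washes. I will keep the solvents at −20 °C by convention.
3. A matched set will get 1% paraformaldehyde in PBS for 10 minutes and 0.2% Triton X-100 for 5 minutes.
4. Each set will include untagged probes, where I want no more than about 0.2% overlap, and a 4-hour pretreatment with 6 mM acrylamide, which should almost eliminate puncta by disrupting vimentin.
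5. I will titrate the primaries, starting at one-half to one-twentieth of their immunofluorescence concentrations, and run the kit.
6. I will take full-depth stacks of about 30 cells per fixative. Frequency is puncta divided by RNA probe volume. Overlap is the percentage of probe volume coinciding with ligation signal, and something near a tenth would be plausible. Both are relative measures.
7. I will check probe volume for RNA loss, inspect the filaments, and repeat everything on another day.

The preparation with the strongest specific ligation signal and with RNA and filaments intact will be used for both stressed and unstressed cells. I expect that to be methanol. Still, the evidence behind that expectation is limited, the mechanism is unknown, and permeabilization may contribute, so I need to see the size of the difference with our antibody.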